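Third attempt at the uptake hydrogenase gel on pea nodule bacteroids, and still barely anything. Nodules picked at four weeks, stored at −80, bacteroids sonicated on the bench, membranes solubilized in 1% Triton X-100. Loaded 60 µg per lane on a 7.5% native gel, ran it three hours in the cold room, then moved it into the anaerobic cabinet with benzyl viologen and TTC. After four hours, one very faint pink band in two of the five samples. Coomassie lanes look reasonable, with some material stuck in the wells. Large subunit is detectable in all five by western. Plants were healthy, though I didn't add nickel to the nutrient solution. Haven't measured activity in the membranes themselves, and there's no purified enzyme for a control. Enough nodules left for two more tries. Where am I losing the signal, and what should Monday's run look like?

My best bet is that the nodules had little active enzyme to begin with. Nickel often limits hydrogenase maturation in pea, and the inactive precursor still shows on a western. Next I'd suspect oxygen exposure with too little hydrogen to reactivate the enzyme, especially if you relied on cabinet gas, then poor solubilization.

Before Monday, rerun the western on a long 8% gel. A dominant, slightly larger HupL precursor points to nickel, and adding it to extracts won't help.

For Monday, use half your remaining nodules:

- Prepare bacteroids in degassed buffer with 1 mM DTT and insoluble PVPP, then break them cold, under argon or in the cabinet.
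- Solubilize membranes at about 5 mg protein/ml in 1% Triton for an hour. Spin at 100,000 g for 30 minutes to remove what clogs the wells.
- Assay whole bacteroids, membranes, Triton supernatant and pellet in stoppered vials with 0.2 mM methylene blue under hydrogen, comparing bleaching against nitrogen controls.
- If the supernatant is active, load 100 to 150 µg, with 0.1% Triton in the gel and running buffer. Include anaerobically grown E. coli K-12 extract as a positive control, avoiding BL21.
- Stain in a sealed jar flushed with pure hydrogen, away from ignition sources, using degassed 50 mM MOPS at pH 7, 0.5 mM benzyl viologen and 1 mM TTC. Leave it overnight at 30 °C, since reactivation can be slow.

The vials will locate the loss. A drop after breakage calls for gentler, strictly anaerobic lysis, while activity left in the pellet calls for trying 1% dodecyl maltoside. If the supernatant is active but only E. coli stains, try 0.3 mM PMS with 0.2 mM NBT in the dark, as these uptake enzymes often reduce viologens poorly.

If even whole bacteroids are barely active, save the last nodules for comparison and regrow with nickel, trying 10 and 100 µM nickel chloride. I'd sow those peas now.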